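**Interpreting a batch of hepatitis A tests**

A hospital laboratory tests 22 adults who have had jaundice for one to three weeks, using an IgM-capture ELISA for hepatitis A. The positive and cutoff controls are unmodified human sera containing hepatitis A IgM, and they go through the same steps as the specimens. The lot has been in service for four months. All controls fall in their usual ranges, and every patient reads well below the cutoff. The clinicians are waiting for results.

A plate without positive patients prompts one question: did any well show that the entire detection sequence worked? Trouble arises when the positive and cutoff controls are surrogates such as biotinylated IgM. That material attaches directly to the capture antibody and streptavidin-enzyme, so it develops colour even after the antigen or detection antibody has failed. Negatives from such a plate must wait for a run in which a confirmed, specific IgM serum reads positive.

Here the controls are themselves unmodified sera containing hepatitis A IgM. They can produce their expected signal only if IgM is captured, binds antigen and is revealed by the detection reagents. A failed reagent would have flattened their readings too. Their normal values supply the necessary evidence.

The laboratory should therefore compare each specimen with the cutoff as the insert directs and report all 22 as hepatitis A IgM not detected. No reagent omission test or repeat plate is needed. The ordinary caution about sampling before IgM appears has little force this long after jaundice began.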